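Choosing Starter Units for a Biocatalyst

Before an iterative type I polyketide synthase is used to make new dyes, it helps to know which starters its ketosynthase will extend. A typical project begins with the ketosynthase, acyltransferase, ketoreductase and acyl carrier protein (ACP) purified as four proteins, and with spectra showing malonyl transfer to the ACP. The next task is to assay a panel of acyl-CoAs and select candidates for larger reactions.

First establish a working carrier, or usable starters may be discarded. Detached ACPs sometimes accept malonate without supporting condensation by their own active ketosynthase, and adjusting linkers or incubation may not help.

Begin with acetyl-CoA, comparing equal holo concentrations of the native carrier and *E. coli* ACP, which naturally works untethered. Confirm ketosynthase priming and loading of both carriers by radiolabeling. The substitution has little precedent, so choose by ketosynthase-dependent product before running the panel. Should both carriers fail, the ketosynthase fragment may be at fault, and the undivided enzyme should be tested.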